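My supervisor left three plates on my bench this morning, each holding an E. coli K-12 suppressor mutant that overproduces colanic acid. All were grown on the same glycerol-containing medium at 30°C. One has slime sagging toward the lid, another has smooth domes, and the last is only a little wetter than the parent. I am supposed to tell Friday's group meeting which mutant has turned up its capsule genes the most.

My instinct is to name the slimiest, but it may just shed more polymer. The nearly dry mutant could anchor its capsule and express far more. That link is tentative, so the order stays undetermined until measured.

I will grow matching broths and compare wza and rprA by RT-qPCR in exponential and stationary phases, normalized to 16S rRNA and the parent. First I will test-spin 1 ml at 3,300 × g for 10 minutes. Any cloudy supernatant stays in my sample, since encapsulated cells can resist pelleting.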